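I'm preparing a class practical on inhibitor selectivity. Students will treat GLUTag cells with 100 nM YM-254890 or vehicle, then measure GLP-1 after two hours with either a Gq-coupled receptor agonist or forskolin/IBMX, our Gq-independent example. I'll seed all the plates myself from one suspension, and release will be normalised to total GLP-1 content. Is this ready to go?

Uneven cell numbers would be most people's worry, but your seeding and normalisation cover that. I would question the assumption that a process outside a drug's advertised pathway must escape it. Cellular processes are coupled, so inhibition often spreads. Bafilomycin, used to halt digestion in lysosomes, can also strand proteins in the Golgi, probably by stalling their exit.

Your negative control is caught in a comparable way. For reasons still unknown, YM suppresses forskolin/IBMX-evoked secretion in GLUTag cells even at your dose. Students would see both responses fall and might decide that all secretion needs Gq.

Use 300 nM PMA as the comparison instead. It activates protein kinase C downstream of Gq, gives roughly fourfold release over two hours in 1 mM glucose, and is not detectably inhibited by YM. Rehearse it with and without YM before the class.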